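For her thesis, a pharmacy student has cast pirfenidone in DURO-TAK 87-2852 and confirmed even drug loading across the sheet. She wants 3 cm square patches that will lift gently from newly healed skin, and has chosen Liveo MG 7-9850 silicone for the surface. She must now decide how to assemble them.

Spread the uncured silicone straight onto the well-dried acrylic and heat-cure it in place.

**1. Why not attach an already cured sheet?**
It bonds weakly and can remain on the skin. Liquid silicone probably anchors by wetting the acrylic before setting.

**2. How does she guard against incomplete cure?**
She keeps residual solvent under 1% and applies 15–20 mg/cm², regarding 10 as borderline. She then heats at 80 °C for 20 minutes.

**3. How can she tell whether it worked?**
She applies and peels a sample. Any smearing or transfer sends her back to drying, thickness and cure.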